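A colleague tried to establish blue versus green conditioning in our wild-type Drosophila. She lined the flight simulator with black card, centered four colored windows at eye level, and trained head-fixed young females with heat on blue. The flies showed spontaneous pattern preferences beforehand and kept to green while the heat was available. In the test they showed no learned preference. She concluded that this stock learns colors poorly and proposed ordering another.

She should move the windows before replacing the stock. Against black, eye-level patterns can leave memory near zero while discrimination and heat avoidance look normal. She should center them at +20°, with edges 0.176 and 0.577 times the drum radius above the eye. Each head needs measuring and leveling, because tilting it up 20° returns the frontal image to the equator. Since the optimum may vary between rigs, she should also try neighboring heights in separate flies, choose by heat-off preference, and confirm that choice in a fresh group.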